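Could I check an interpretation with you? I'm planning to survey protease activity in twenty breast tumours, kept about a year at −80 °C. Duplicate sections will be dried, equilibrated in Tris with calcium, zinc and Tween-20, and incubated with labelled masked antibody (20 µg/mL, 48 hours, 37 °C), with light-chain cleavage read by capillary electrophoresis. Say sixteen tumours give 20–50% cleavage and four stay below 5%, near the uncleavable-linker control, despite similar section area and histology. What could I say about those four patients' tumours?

The antibody's light chain shortens when an active protease in the section cuts the linker and releases the mask, so you're measuring net activity against that linker over 48 hours. Could a year in the freezer have destroyed that activity? The likely enzymes, such as matrix metalloproteinases, matriptase and urokinase, generally keep well in unfixed tissue at −80 °C. To explain your result, storage would have to cut activity at least four- to tenfold more in those four than in the others. Yet all twenty were kept alike, and sixteen still cleave well, so I wouldn't blame freezing.

With similar area and histology, you can say that those four tumours have little or no detectable activity against this linker in the regions sampled. That could reflect less protease, less activation of its precursors or more endogenous inhibitor. I'd report them as a low-cleaving subset, four of twenty, and as the tumours you'd expect to unmask this antibody least efficiently.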